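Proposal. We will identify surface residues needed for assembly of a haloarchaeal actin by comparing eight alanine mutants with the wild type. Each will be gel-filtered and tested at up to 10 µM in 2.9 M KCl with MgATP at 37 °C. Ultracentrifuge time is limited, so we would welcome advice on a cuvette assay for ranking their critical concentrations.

Review. The natural candidate is right-angle scattering, but it depends on the size of what forms as well as on whether subunits associate. Assays that need a large structure tend to overlook interactions that stop short of one. Bacteria offer an example: a surface protein can make packed cells hard to separate, yet score nothing in a settling test, which requires clumps that sink.

Here the filaments are the cohering cells, and strong scatterers are the clumps. Competent mutants could be scored as dead, and harmless substitutions as essential contacts. Even a wild-type haloarchaeal actin that pellets with ATP can be undetectable by scattering without a crowder, probably because its filaments need bundling to be seen.

I recommend starting with 17.6% PEG 8000 and tuning it on the wild type until 3 mM MgATP gives a clear signal while ADP stays near background. Read each series after three hours, subtract PEG blanks and fit the breakpoint. This can closely reproduce PEG-free pelleting values, but the evidence is from one protein and may not extend to mutants. Spend your centrifuge time on PEG-free checks of the wild type and every apparently inactive variant.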